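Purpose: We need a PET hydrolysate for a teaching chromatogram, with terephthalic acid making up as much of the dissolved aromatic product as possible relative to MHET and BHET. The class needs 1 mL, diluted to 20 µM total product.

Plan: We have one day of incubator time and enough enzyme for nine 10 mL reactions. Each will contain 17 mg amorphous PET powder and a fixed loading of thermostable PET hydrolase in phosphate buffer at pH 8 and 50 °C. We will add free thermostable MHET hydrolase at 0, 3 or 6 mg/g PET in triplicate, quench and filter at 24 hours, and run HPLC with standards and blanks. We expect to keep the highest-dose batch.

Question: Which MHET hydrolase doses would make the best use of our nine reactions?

Our 17 mg of PET in 10 mL would give nearly 9 mM aromatic product if fully hydrolysed. The class needs only 20 µM, so about a quarter of one percent conversion would be enough. We can therefore choose almost entirely on the share of terephthalic acid.

That matters because more MHET hydrolase does not necessarily release more product. Removing MHET can relieve inhibition of the PET hydrolase, but that benefit runs out, and extra protein might occupy the plastic surface and slow digestion, though results on such slowing differ between labs. If we wanted maximum yield, we would have reason to explore lower doses. Here, even a fall from 20% conversion to 2% would leave about nine times the concentration we need.

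The composition should keep moving in our favour. Our doses correspond to about 5 and 10 µg/mL of enzyme acting on dissolved MHET, and more enzyme should leave less MHET at the quench. Slower release from the plastic would, if anything, make it easier to keep up. We expect little BHET to remain because the PET hydrolase also cleaves it, and ester hydrolysis is effectively irreversible in water at pH 8. Conversion may already be nearly complete at 3 mg/g, but a tie with 6 mg/g would just give us two suitable preparations. Finding the smallest effective dose gains us little for a single class.

Loss of activity at 50 °C would be a serious concern with an ordinary MHET hydrolase, but ours is thermostable. Terephthalate should stay dissolved at this pH and concentration, while quenching and filtering prevent the powder from releasing fresh MHET afterwards. The reactions without MHET hydrolase show what it adds, and our standards and blanks cover peak identity and detector response.

We can be fairly confident that the highest dose will give the largest terephthalic acid share, or one indistinguishable from it. We should go ahead with 0, 3 and 6 mg/g in triplicate, expecting to keep a 6 mg/g batch.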